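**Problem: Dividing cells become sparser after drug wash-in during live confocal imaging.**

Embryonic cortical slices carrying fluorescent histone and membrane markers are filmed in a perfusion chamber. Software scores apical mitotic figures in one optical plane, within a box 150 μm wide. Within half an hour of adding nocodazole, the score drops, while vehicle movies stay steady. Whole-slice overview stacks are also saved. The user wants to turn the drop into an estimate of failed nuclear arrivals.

**Likely cause:** Tissue may be spreading out of the box. As microtubules depolymerize, the wall thins and the apical surface can lengthen by 20–30%. Expect that alone to remove about a fifth of the score. The effect is not consistent across laboratories, so verify it in your chamber.

**Fix:**

1. In the overviews, choose two apical landmarks that remain recognizable throughout. Trace the curved surface between them, in the scoring plane, before wash-in and at each scored time.
2. Divide the treated after/before length ratio by the time-matched vehicle ratio to obtain s.
3. Multiply treated mitoses per traced length by s. Alternatively, replace the box with a count of all apical mitoses between the landmarks.
4. Report raw and corrected values with s, and include its error in the comparison.

**Also check:** View the endfeet en face. If they enlarge equally in both directions, an optical section of fixed thickness needs s², which may turn the drop into a rise.

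**If a drop remains:** Track individual nuclei to count failed arrivals, since delayed mitotic exit also affects the score.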